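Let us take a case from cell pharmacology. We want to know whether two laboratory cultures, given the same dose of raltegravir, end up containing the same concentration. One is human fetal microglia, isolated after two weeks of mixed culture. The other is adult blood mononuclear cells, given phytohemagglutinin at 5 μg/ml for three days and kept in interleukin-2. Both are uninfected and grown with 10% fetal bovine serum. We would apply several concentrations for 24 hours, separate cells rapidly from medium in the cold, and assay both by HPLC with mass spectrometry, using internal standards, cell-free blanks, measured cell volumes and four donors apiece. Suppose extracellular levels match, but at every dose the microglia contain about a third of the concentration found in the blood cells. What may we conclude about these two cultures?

Intracellular antiretroviral assays were largely developed on blood cells in suspension. They rely on knowing the cell volume and on removing medium before the drug escapes. Microglia are larger than lymphocytes, so borrowing a standard volume could produce a severalfold error, but volumes are measured here.

Microglia also adhere, which matters because raltegravir is not trapped by phosphorylation and can leave cells during handling. To create the whole difference, the microglia would have to lose an additional two thirds of their drug, or about 1.6 half-lives of efflux. Several minutes of warm trypsinization could do that. However, the stated separation is rapid and cold, which for an adherent layer can be achieved by a brief rinse and extraction in the dish. Over roughly half a minute, the efflux half-life would have to be about twenty seconds, despite chilling that greatly slows both transport and diffusion. Some loss is possible, but a threefold loss confined to microglia is unlikely. Matching extracellular levels, blanks and internal standards also argue against unequal exposure, drug retained on plastic and unequal analytical recovery.

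The blood cells have been activated with phytohemagglutinin and interleukin-2, which can alter transporters and cell composition. That might contribute substantially to the difference, but activation is part of the definition of the culture being compared. It would confound only a claim about resting blood cells or about lineage itself.

The result can therefore be taken as it stands. At the same external concentration for 24 hours, these fetal microglia contain about a third of the total cell-associated raltegravir concentration of these activated adult blood cells, across the range tested. Equal dosing does not give equal cellular concentrations in the two cultures. The measurement does not identify whether uptake, efflux, pH partitioning or binding is responsible, nor does it establish a matching difference in free drug or antiviral effect.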